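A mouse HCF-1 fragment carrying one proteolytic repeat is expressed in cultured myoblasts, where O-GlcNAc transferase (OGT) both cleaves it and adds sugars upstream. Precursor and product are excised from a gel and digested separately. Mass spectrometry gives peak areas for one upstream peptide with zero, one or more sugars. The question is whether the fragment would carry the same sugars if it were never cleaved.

Each area, A(k), scales with the protein loaded and the share carrying k sugars. Loading cancels in f(k) = A(k) / [A(0) + A(1) + ...].

This distribution depends on OGT reaching the upstream region, and possibly on cleavage. A valid control must therefore remove cleavage while preserving that access.

Substituting the cleavage-site glutamate fails this condition. The glutamate normally weakens binding to OGT loaded with UDP-GlcNAc, so even a conservative replacement creates a tighter site that is never cut. Glycosylation falls, probably because OGT is held there.

It follows that cleavage should be stopped before the enzyme docks. Keep glutamate 10, convert repeat threonines 17, 19, 21 and 22 to alanine, and separately delete the repeat. Verify that neither construct is cut and that the mouse upstream region binds OGT alone.

If f(k) agrees across both constructs, precursor and product, cleavage contributes little. If both constructs shift, lost cleavage and lost recruitment remain possible. The substitution artifact has no well-established size, so measure it against replicate scatter, and test for tighter binding with UDP-GlcNAc present.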